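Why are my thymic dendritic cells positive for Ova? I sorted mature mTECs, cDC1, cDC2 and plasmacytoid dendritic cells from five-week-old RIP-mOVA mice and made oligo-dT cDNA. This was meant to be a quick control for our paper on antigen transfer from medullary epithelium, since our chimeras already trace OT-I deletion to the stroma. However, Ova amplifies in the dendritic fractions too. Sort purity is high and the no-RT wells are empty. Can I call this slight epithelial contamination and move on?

No. Expect ordinary qPCR to detect Ova in several presenting subsets in RIP-mOVA, whereas RIP-OVAhi gives signal only in mature mTECs. Neither the promoter nor your chimeras tells you which cells contain the RNA.

Test carryover by expressing Ova and Epcam relative to mature mTECs as 2^(−ΔΔCt), with matching nontransgenic fractions as negatives. Ova far above Epcam argues against contamination.

Then resolve the strand, which matters most. Oligo-dT also copies polyadenylated antisense RNA, which would pass all your controls. For each fraction, run one reverse transcription with the reverse primer for sense RNA, one with the forward primer for antisense, and one with enzyme but no primer. Use tagged primers if that background is substantial. Estimate background-subtracted sense (S) and antisense (A) copies from standard curves, and report S and S/(S+A). Validate by in situ hybridization for sense Ova with cell markers.

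Antisense is only a candidate explanation, and your dendritic cells might really express Ova. Claim transfer only for subsets that lack sense transcript yet stimulate OT-I cells without added peptide.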